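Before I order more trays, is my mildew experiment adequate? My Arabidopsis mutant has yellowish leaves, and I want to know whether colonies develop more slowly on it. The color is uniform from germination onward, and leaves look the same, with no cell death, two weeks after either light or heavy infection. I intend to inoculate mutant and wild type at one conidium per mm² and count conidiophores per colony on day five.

Yes, go ahead. Heavy inoculation with a later count per area is needed when infection brings on delayed yellowing or necrosis, because a sparse, early assay can finish before that response starts. Your plants are yellow from the outset and develop no damage at either dose, so that concern does not apply.

Inoculate both genotypes side by side, measure hyphal length through day four, and count conidiophores on isolated, stained colonies on day five. Use plants as replicates and repeat the experiment. Separate colonies suit your question about early growth.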